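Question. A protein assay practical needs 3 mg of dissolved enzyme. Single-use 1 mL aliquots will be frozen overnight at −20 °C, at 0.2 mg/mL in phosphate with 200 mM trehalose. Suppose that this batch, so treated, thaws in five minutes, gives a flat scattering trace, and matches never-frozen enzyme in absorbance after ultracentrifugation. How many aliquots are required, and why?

Model answer. Cumulative damage from refreezing is the familiar concern, but each aliquot is thawed only once.

The calculation also assumes that apparent protection means real yield. That assumption inflates estimates whenever an indirect sign is the sole evidence for the end product. Scattering is such a sign, because it can stay constant over a mass of precipitated protein whose particles have ceased to grow. Neither the trace nor a generous trehalose dose would justify counting on full recovery.

Here, though, absorbance after ultracentrifugation measures dissolved protein directly. The sedimented fraction is zero for the same batch, buffer and freezing treatment, which is exactly when the nominal concentration can be used. Each aliquot supplies 0.2 mg, so divide 3 mg by 0.2 mg and freeze fifteen, with only the ordinary allowance for pipetting.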